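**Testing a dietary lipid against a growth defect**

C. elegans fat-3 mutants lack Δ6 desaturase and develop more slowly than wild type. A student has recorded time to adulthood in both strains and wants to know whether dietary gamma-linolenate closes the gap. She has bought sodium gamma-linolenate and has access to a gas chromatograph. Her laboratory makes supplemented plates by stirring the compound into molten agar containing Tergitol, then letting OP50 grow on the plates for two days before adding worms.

The student should use the salt she has bought. The choice of chemical form needs particular care when a fatty acid is mixed into bacteria immediately before seeding. By that route the free acid, and possibly its salt, can miss a rescue that the methyl ester would reveal. Her bacteria, however, grow on agar containing the salt and detergent. They take up the fatty acid and build it into their own lipids, which the worms then eat. Sodium salts are the established reagents for this procedure.

1. Prepare nematode growth medium with 0.1% Tergitol NP-40, which helps disperse the lipid. Autoclave it, cool it to about 55°C, and add the usual salts, buffer and cholesterol.
2. Dissolve the sodium gamma-linolenate in sterile water at 100 mM. Make this stock fresh, because polyunsaturated lipids oxidize readily.
3. Stir in 1 mL of stock per liter for a starting concentration of 0.1 mM. Prepare control medium with the same detergent and cholesterol, replacing the stock with water.
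4. Pour the plates and let them dry in the dark.
5. Seed with OP50 and allow two days of growth at room temperature, still protected from light.
6. Place synchronized mutant and wild-type L1 larvae on separate plates of each medium, and keep them at 20°C.
7. Record time to adulthood without knowing the treatment, and repeat with independent batches of plates.
8. Wash worms from parallel plates, convert their fatty acids for gas chromatography, and confirm that gamma-linolenate or its longer products are present.

Faster development of supplemented mutants relative to control mutants indicates rescue, which may be partial. Because worms convert gamma-linolenate into other lipids, it does not identify the active molecule. If the lipid profile is restored but development remains slow, she can report that supplementation was insufficient under these conditions.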